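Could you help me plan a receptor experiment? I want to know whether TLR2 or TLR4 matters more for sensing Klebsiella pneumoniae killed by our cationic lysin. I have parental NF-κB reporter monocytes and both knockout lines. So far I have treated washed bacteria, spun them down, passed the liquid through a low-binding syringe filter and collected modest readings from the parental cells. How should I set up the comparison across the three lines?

Change the stimulus before using the knockouts. Filtration can strip a lysin digest of its NF-κB activity, perhaps because the enzyme clumps bacterial ligands together. A low-binding membrane would still catch clumps by size, leaving you to assign a receptor to whatever slipped through. This is not established across lysins, so check yours.

Make one batch and divide it into whole lysate, unfiltered supernatant and 0.22 µm filtrate. Spread 100 µL of each on agar, neutralizing leftover enzyme, and incubate at 37°C overnight or longer. Proceed only if nothing grows. Otherwise, increase the treatment or lower the inoculum.

Resuspend the fractions and run triplicate dilutions on the parental line, with buffer, enzyme alone and a viability readout. Using fold over buffer, calculate the filter's toll as (unfiltered − filtered) / (unfiltered − 1), provided the unfiltered response is clear and within the linear range.

Then challenge all three lines with unfiltered material, choosing whole lysate if the spin also lowers activity. Include known TLR2 and TLR4 agonists, and assign receptor dependence from those plates.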